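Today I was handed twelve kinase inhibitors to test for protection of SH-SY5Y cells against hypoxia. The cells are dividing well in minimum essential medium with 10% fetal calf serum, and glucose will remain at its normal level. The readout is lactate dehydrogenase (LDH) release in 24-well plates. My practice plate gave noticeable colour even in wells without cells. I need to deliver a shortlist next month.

Most people would first switch to serum-free medium, since serum contains LDH and also binds drugs. I could get beautifully low blanks that way and lose nearly all the hypoxic damage. Injury seems to require ATP demand to outrun supply. Serum keeps expensive protein synthesis going, whereas resting cells may meet their needs from glucose alone.

So the serum stays at 10%, with no overnight starvation and no assumption that 1% would do. I'll make fresh complete medium, including our 1 mM pyruvate and 2 mM stable glutamine, and leave it under 95% N₂/5% CO₂ for roughly 15 hours. Right before hypoxia, each well gets its old medium replaced by 500 µL of this, containing inhibitor or vehicle.

Subtraction will deal with the background colour. My blank is the same medium without cells, and my maximum comes from Triton lysis. I'll calculate percent release as 100 × (sample − blank)/(maximum − blank). Both the inhibitors and hypoxia may alter growth, so each condition gets its own lysis wells.

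Before spending any compound, I need to see how our stock behaves. The serum effect rests on just one line, and labs using other cells disagree. In NCI-H460 lung cancer cells, for instance, less serum means more hypoxic death. I'll run plates with and without serum at normal and low oxygen for 24, 48 and 72 hours, then pick conditions where injury is well above the normoxic control but short of total.

Cycloheximide at 5 µg/mL will be my reference protectant. A spare plate will give ATP per unit protein at around 12 hours, and I won't depend on caspase-3, which may never rise.

Several kinases regulate translation, so I expect some hits to work by saving ATP. I'll measure protein synthesis for everything on the shortlist.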